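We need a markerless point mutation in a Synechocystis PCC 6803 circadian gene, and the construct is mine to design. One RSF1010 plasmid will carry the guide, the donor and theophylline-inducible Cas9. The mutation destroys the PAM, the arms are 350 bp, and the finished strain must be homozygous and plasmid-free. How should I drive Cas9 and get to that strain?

Recutting of the repaired allele needn't concern me, since the PAM will be gone.

The harder matter is regulating something that's lethal too early but needed in quantity later. Choosing parts only for their quietness risks starving the later step. If I picked PconII to protect my transformants, I'd expect poor editing, probably because roughly twenty chromosome copies outstrip the Cas9 supply. I also can't assume that a feeble switch is tight, as riboswitch C is weak and still leaks.

I'll get output from the promoter and restraint from the switch, assembling Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9. No LacI or IPTG is needed. After uninduced selection, I'll plate on 0.25 mM theophylline and genotype green colonies at 10–14 days. RSF1010 lingers without selection, so I'll include PnrsB driving LVA-tagged MazF, plate the edited clones on nickel, and keep those that have lost the plasmid.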